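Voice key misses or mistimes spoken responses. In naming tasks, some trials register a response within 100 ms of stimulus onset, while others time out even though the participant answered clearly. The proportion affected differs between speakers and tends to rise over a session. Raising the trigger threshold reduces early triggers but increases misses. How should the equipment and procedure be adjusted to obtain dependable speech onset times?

Record the audio on every trial and measure onsets offline, because no single threshold can reject lip smacks and breaths while catching soft speech. The rise over a session probably reflects voices getting quieter or people shifting relative to the microphone.

Use a headset microphone about 3 cm from the corner of the mouth, outside the breath stream. Record at 44.1 or 48 kHz with automatic gain and noise suppression off, and set each speaker's gain during practice so that peaks reach about -12 dBFS. Capture a stimulus marker, ideally from a photodiode, on a second channel, since recording start times can jitter. Keep the trial running for a fixed window so false triggers cannot end it.

Estimate onsets with Chronset or a Praat script, then check them in Praat or CheckVocal, blind to condition. Listening to a few bad trials will identify the cause. Clicks or breaths before speech explain early triggers, while a trigger locked to the stimulus suggests equipment noise.

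Offer water and a break every five to ten minutes, recheck levels, and ask speakers to wait with lips slightly parted. Match initial phonemes across conditions, since sounds like "s" and "f" register late. If you need live triggering, use a low threshold that must be exceeded for about 30 ms, and ignore the first 200 ms.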